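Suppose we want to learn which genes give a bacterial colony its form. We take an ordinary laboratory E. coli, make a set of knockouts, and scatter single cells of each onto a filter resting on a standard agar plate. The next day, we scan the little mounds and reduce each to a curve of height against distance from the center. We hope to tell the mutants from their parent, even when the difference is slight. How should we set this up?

Delete *fliC*, the flagellin gene, before you make anything else. Build every knockout in that strain, and use it as your control. You might expect 1.5% agar to hold the bacteria still, but they can travel on the filter, and each colony ends up skewed in its own way. Slight differences then get lost. Without flagella, you get repeatable, symmetric mounds, with no need to remove phase-variable adhesins. This rests on limited imaging, so check both parents at 24 hours before averaging. And keep the flagella if their role is your question.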